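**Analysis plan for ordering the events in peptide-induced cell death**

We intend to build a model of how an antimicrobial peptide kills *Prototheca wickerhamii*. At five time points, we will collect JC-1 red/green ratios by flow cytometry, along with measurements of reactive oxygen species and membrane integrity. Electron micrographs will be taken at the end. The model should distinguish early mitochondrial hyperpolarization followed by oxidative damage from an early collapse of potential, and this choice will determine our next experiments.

Every JC-1 run will include vehicle and CCCP controls, and no direction will enter the model unless CCCP clearly lowers the ratio in that run. This uncoupler should dissipate the potential, yet in *P. wickerhamii* it can markedly raise the ratio. Taking an early rise at face value could thus select the wrong model. The behavior is known for a single strain and staining protocol, and its cause is unresolved, so we will test our own system.

First, we will stain cells after vehicle or 5, 20 and 50 µM CCCP. Dye-free samples, including peptide-treated ones, will show any fluorescence that does not come from JC-1. We will examine red and green individually as well as their ratio.

Second, if the ratio does not decrease, we will apply the same reagents to cells with a known normal response. A failure in those cells will send us to the reagents and cytometer. A failure confined to the alga will lead us to try different loading conditions or another potential-sensitive probe. Neither is known to solve the problem, so we will accept either only after it passes an uncoupler control.

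Third, we will assess each time point separately. The conventional reading will apply where the control works and peptide-treated cells are intact and free of peptide fluorescence. Where the control rises, stays flat or is missing, we will report that fact beside the fluorescence change. We will not recode a rise as depolarization, since JC-1 may not be following potential at all.

Finally, the oxidative, integrity and microscopy data will count as evidence of injury only. However well they fit one model, they cannot validate JC-1 or provide the missing direction.

If the early time points meet these conditions, we will use them to choose between the models. If they do not, we will retain both models and enter at most a possible mitochondrial perturbation of unknown direction.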